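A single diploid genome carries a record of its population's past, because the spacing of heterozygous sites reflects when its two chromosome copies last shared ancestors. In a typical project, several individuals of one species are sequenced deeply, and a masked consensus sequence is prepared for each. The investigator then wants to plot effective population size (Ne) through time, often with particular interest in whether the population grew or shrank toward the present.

PSMC can inflate Ne in one recent interval, imitating a boom and crash. Splitting the first interval is the customary repair, but it can also put a spike into a clean curve, and the outcome varies among genomes of one species.

Therefore, run every genome with three `-p` patterns, changing nothing else: `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. The first, unsplit run is essential because both split runs can share an artifact.

Overlay the curves and choose, separately for each genome, the pattern that minimizes isolated spikes. A useful score is an interval's Ne divided by that of its higher neighbor, although no cutoff is validated. Keep the unsplit run if all are clean, and never penalize rises spanning several intervals. A spike that vanishes under any pattern is probably false, while one that always persists leaves its period unresolved.

Confirm that the older history agrees, bootstrap the chosen runs, and report every choice with its alternatives. The smoothest curve is not necessarily true, so check the younger portion with SMC++. Roughly the last thousand generations remain unreliable under every pattern.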